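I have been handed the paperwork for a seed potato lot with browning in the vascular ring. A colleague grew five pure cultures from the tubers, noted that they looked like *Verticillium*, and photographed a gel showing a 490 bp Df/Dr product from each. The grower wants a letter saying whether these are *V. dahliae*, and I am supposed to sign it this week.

What else could give me that photograph? *Gibellulopsis nigrescens* lives on potato, resembles *V. dahliae* and can yield 490 bp with these primers. Even *V. isaacii* and *V. longisporum* A1/D1 can react. Today I can only sign "presumptive, *G. nigrescens* not excluded".

I will send ITS1/ITS4 products from all five for sequencing and build a tree with trusted references for both genera. Because some *V. longisporum* shares *V. dahliae* ITS, I also need A1f/A1r to be negative while its positive control works. The final letter will follow those results.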